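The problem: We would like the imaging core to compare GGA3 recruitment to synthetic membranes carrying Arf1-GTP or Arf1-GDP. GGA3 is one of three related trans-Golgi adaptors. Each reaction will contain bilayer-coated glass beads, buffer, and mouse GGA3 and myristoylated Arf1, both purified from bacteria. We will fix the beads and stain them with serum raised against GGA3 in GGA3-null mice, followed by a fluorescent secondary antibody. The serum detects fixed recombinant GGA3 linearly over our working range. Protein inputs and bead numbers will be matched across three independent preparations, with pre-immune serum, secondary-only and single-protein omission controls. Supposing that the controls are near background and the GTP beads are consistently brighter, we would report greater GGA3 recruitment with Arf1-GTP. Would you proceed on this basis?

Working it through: Your conclusion depends on brighter staining meaning more GGA3 on the beads, so I tried to find a way for the GTP beads to be brighter while carrying the same amount.

Serum raised in a GGA3-null mouse could recognize the related adaptors GGA1 and GGA2. That would matter in cells or cytosol, but your reactions contain only bacterially produced GGA3 and Arf1, so neither relative is there to be stained.

The serum might instead recognize a purification tag or bacterial contaminant accompanying Arf1. Because myristoylated Arf1 binds membranes better with GTP, this could mimic recruitment. However, it would also light up the Arf1-GTP beads lacking GGA3, and your omission controls are near background. Likewise, the beads lacking Arf1 argue against GGA3 simply sticking or aggregating, while the pre-immune and secondary-only controls address nonspecific antibody binding.

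The least directly tested assumption is that GGA3 stains equally well in both conditions. Binding to Arf1-GTP might expose epitopes that are otherwise hidden. To explain your result that way, though, the GDP beads would have to hold just as much GGA3 in a poorly visible form. A polyclonal serum usually sees several epitopes, and yours already detects fixed recombinant GGA3 linearly without needing activation. There is also no evident means of holding that hidden pool on the membrane, since Arf1-GDP associates only weakly with bilayers. Selective loss during fixation and washing is similarly unpersuasive, because it would most likely reflect weaker association in the GDP condition.

The straightforward explanation is much stronger, and it agrees with what I know independently about GGA proteins binding active Arf through their GAT domains. Some of the difference may come from more Arf1 reaching the membrane, but that is part of how recruitment works, and you are making no claim about affinity per Arf1 molecule. Matched inputs and three independent preparations make a loading accident unlikely.

I am confident in the design. Proceed as planned and, given those results, report greater GGA3 recruitment with Arf1-GTP.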